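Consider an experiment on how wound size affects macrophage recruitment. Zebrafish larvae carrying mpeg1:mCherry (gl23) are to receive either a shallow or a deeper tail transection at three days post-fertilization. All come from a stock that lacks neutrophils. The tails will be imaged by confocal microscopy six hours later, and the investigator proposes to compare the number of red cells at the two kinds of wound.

Before equating fluorescent cells with a cell type, ask what else in the specimen could carry the label. In ordinary larvae, gl23 marks some neutrophils in addition to macrophages. When it is combined with the green neutrophil reporter mpx:GFP (i114), approximately one seventh of the labeled cells at a six-hour tail wound are evenly filled with both colors. These are scored as neutrophils, and a count made in the red channel alone overstates the macrophage response.

The larvae in this example, however, have no neutrophils. The cells responsible for the excess are absent from both wound groups, so a green reporter would identify nothing to remove. Breeding it into the stock would cost time without altering the answer. The conventional single-color procedure is appropriate.

1. Select larvae with the red reporter and allocate them randomly to the two groups.
2. Anesthetize them and make each type of cut at a consistent anatomical position. Stagger the injuries so that every larva can be imaged six hours after its own cut.
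3. Collect a red-channel stack through the full thickness of each tail, keeping acquisition settings and the detection threshold the same throughout.
4. Define the counting region by one rule. Because the cuts lie at different positions, a band of fixed width measured inward from the wound edge is convenient.
5. Move through the individual slices, separating cells that overlap and counting each cell body once, even when it spans several slices.
6. Record one total per larva, and treat the larva as the unit of replication when comparing groups.

The findings will describe recruitment in animals without neutrophils, and the report should state that background. Count every red cell in the region as a macrophage, and compare the shallow and deeper wounds as proposed.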